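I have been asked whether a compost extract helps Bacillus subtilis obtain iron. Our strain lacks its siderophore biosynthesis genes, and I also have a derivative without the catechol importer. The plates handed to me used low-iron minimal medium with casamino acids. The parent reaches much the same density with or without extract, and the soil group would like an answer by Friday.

Calling the extract inactive could miss a benefit that the medium already provides. Casamino acids can carry catechol-like iron carriers, letting a parent grow unaided while its importer mutant stalls. That evidence is staphylococcal, so I must check it in Bacillus. I will grow both strains, washed and without extract, with and without casamino acids, each with and without 20 µM FeCl₃. If the supplement favors the parent and iron erases the difference, I will confirm by complementation, then retest the extract in validated medium without the hydrolysate.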